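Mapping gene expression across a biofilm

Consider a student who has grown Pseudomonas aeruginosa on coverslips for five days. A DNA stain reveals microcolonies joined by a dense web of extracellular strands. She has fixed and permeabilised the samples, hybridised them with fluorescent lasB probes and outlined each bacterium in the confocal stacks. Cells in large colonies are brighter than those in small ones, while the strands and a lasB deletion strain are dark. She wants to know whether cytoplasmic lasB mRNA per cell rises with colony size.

The location of the target decides the preparation. When a transcript lies outside the cell, bound to extracellular DNA, that DNA blocks the probes, and a partial DNase I digestion is needed to reveal it. This student is measuring RNA in the cytoplasm, which is not bound to the strands. Ordinary fixation and permeabilisation are appropriate, and she can analyse the images she has.

For each outlined bacterium, calculate:

Corrected signal = summed probe intensity − (cell volume in voxels × background per voxel).

Take the background from deletion-strain cells imaged at the same depth and settings. Average the corrected values within each colony and plot them against colony size. Compare cells at similar distances from the coverslip, because fluorescence weakens deeper in a specimen, and treat independently grown biofilms as the replicates.

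A consistent upward trend supports the straightforward reading that cells in larger colonies hold more lasB mRNA. The dark strands have no bearing on that conclusion, and digesting them would only risk disturbing the colonies whose size she needs to measure.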